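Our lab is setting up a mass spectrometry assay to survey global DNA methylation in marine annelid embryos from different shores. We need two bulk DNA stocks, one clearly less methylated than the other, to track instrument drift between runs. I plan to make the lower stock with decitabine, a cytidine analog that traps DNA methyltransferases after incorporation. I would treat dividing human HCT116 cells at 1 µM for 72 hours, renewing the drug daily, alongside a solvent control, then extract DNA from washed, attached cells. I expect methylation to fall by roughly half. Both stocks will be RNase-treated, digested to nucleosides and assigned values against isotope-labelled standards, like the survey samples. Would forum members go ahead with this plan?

Decitabine works when cells take it up, phosphorylate it and copy their DNA while the maintenance methyltransferase is trapped. Those requirements might be doubtful in a marine embryo, but you are treating dividing HCT116 cells, which I know as a standard responsive line. The drug decays in medium, which daily renewal covers. Could 1 µM stop growth before methylation falls? It will probably slow division and kill some cells, but even one round of replication with little maintenance brings methylation close to half. Three days should allow that, and taking washed, attached cells removes most dead material.

Next I wonder whether the treatment leaves anything that spoils the measurement. Incorporated decitabine is about one mass unit heavier than deoxycytidine, so it could overlap a natural isotope peak of that nucleoside. However, it should replace only a small share of cytosines, it breaks down readily, and it is well separated in mass from methyldeoxycytidine. Trapped enzyme might cost you some DNA during extraction, but you assign values to what you actually recover. Methylcytosine from RNA is dealt with by the RNase and by the different mass of the ribonucleoside.

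That leaves whether human DNA can stand in for annelid DNA. The two may differ greatly in how much methylation they carry and where it sits. After digestion, though, sequence context is gone and the instrument sees the same molecules from either species. Embryo extracts could suppress ionization differently, but the labelled standards correct for that. A mismatch in methylation level would matter more if these stocks were your calibration curve, whereas their job is to show whether the same material reads the same from run to run.

For that purpose they need only be stable and clearly different. I am confident you will get such a pair, and less sure of an exact halving, but a fall of a third or two thirds would serve equally well. I would go ahead as written.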